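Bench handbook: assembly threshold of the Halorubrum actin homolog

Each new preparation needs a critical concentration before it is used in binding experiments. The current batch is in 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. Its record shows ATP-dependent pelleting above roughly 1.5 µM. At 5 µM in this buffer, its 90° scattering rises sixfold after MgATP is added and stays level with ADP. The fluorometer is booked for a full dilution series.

Some haloarchaeal actin can sediment with ATP yet remain undetectable by scattering, in which case a crowding agent such as PEG 8000 is needed. This batch already gives a strong, ATP-specific rise in plain assay buffer. Run the ordinary titration without additives.

1. Measure the stock concentration. Use A280 if the sequence contains tryptophan and a BCA assay if it does not. Any error here carries straight into the threshold.

2. Prepare about ten dilutions from 0.25 to 5 µM in the same buffer. Put at least four below 1.5 µM, because locating a bend requires a well-defined baseline as well as a rising line.

3. Set up a protein-free blank containing ATP and a 5 µM control containing ADP. The blank measures background from the solution and cuvette, while the control reveals aggregation unrelated to ATP.

4. Start the series with 3 mM MgATP and hold the capped tubes at 37 °C. Allow three hours initially, since samples near the threshold can assemble much more slowly than concentrated ones. Keep the final KCl equal across tubes so that only protein varies.

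5. Inspect for salt crystals, which also scatter, and read each sample at 90° with both monochromators at 315 nm. Reread a few later. If they are still rising, extend the incubation for the whole set.

6. Subtract the blank and fit I = b + m·max(0, C − Cc). Here I is intensity, C is total protein, b is the baseline and m is the slope above the critical concentration, Cc.

7. Compare Cc with the x-intercept of pelleted versus total protein. That intercept is preferable to the supernatant level, which inactive protein can inflate. Enter both values in the batch record as apparent critical concentrations, together with the salt, nucleotide and temperature.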